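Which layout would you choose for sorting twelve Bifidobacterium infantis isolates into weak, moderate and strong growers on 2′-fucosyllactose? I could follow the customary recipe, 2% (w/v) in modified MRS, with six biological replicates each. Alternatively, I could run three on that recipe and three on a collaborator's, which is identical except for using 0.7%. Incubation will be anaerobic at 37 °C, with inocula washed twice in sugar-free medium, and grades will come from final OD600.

Best answer: People will warn you about sugar carried over from the preculture, but your washes deal with it.

The first layout stakes everything on one high level of an ingredient. When the benefit of an ingredient is confined to a window, repeating a measurement outside it only makes a misleading number more precise. In mass spectrometry imaging, a little peracetic acid in the coating sprayed on tissue strengthens the salicylate signal, yet a modest excess is worse than none, probably in part because the coating crystallises unevenly.

Your ingredient is the sugar and your signal is cell density. Six tightly agreeing cultures could put a strong isolate in the moderate class, with nothing in the data to alert you.

Take the second layout, because final biomass can be lower at higher 2′-fucosyllactose concentrations, and 2% can understate it by almost half. That rests on one strain, medium and supplier, and the mechanism is unknown, so your isolates may peak elsewhere.

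First run a known utilizer and several isolates at 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2% to see whether 0.7% is near the top. Include no-sugar and lactose controls, and keep reading for about 72 hours in case there is a second growth phase. Then screen at the best concentration and a second one. Give any isolate the full series before calling it weak or moderate, or putting its plateau down to acid, and state the concentration beside every OD.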